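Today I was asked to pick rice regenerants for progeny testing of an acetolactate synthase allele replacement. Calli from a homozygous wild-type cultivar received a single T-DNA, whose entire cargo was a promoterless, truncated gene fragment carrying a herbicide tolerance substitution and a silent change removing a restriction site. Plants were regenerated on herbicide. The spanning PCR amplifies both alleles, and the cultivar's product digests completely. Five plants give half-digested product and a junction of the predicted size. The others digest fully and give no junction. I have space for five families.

Is there any reason to distrust the five apparent heterozygotes? There would be if we had induced a break and used a donor carrying the target's promoter. Such a donor can assemble the junction itself and integrate elsewhere. In that setting, complete resistance to digestion is probably the better lead because it suggests strong, early nuclease activity.

Here, though, the whole cargo was a promoterless fragment. No nuclease went in, so there is no cutting activity for the digest to report, and no reason to expect the second allele to lose its site. The donor also has no promoter from which to assemble that junction. A replacement should change one allele and leave the other alone, giving just the half digestion I see.

I will advance the five as usual, self them and genotype about twelve offspring each. That gives a 97% chance of finding a replacement homozygote from a nonchimeric heterozygote. I will sequence those offspring and check both ends by DNA blot and long-range PCR, as routine confirmation that the change is inherited and at the right locus.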